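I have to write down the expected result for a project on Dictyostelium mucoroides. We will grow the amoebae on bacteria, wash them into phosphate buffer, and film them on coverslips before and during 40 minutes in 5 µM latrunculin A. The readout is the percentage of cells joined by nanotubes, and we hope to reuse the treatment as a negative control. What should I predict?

It is tempting to write "near zero". Yet that forecast rests wholly on what the structure is normally made of. Cells deprived of one material may build something similar with another, so knowing a drug's target doesn't tell me which way the count will move.

I expect less F-actin, then, but I can't promise fewer connections. D. discoideum makes tubes in this dose of latrunculin A, and makes some 25 times more than usual in 10 µM latrunculin B, perhaps by relying on microtubules. With another species and medium, my honest prediction is that tubes may persist or increase. Reusing the treatment on trust could give us a negative control full of connections.

I'll propose testing 50 µM cytochalasin D for that purpose, because in D. discoideum it leaves none detectable, even in the company of latrunculin B. We'll compare vehicle, each latrunculin, cytochalasin, and cytochalasin plus 10 µM latrunculin B, all with equal DMSO in our own buffer. I'll count live, without washout, in about 1,000 cells each. A usable control should show essentially no tubes while another arm proves that I can see them.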